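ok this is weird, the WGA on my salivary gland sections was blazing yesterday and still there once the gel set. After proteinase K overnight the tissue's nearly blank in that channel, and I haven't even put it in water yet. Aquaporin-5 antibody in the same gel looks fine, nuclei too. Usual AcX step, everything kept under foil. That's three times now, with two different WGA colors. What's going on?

Most likely the WGA isn't well anchored to the gel and washes out during digestion. AcX needs free amines, and WGA has few lysines, so even a blazing stain can be lost. The sugars it binds aren't directly anchored either. Antibodies offer many more attachment points, so your aquaporin-5 result fits. Two colors failing after surviving gelation argues against dye damage, and expansion can't explain a loss this large before water.

I'd try these in order:

1. Give the label its own anchor. This is my pick for new sections. Stain with biotinylated WGA at about 5 to 20 µg/mL, then acrylamide-modified streptavidin at 10 to 20 µg/mL, each overnight with thorough washes, before AcX. The streptavidin copolymerizes with the gel, keeping the pattern even if WGA leaves. After digestion, wash out the protease, add about 1 µM biotin-coupled fluorophore overnight, wash and expand. Avoid free biotin, which blocks the readout. Include a control without WGA, because salivary ducts contain endogenous biotin. Fluorescent streptavidin, or an anti-WGA antibody and a secondary, are alternatives before AcX.

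2. Meanwhile, restain a gel you already have. Wash out the protease thoroughly with PBS, add WGA at 10 to 20 µg/mL overnight, then wash and image in PBS. If the pattern returns, the sugars survived and you can stain after digestion. Check again in water, since the lectin is only bound noncovalently.

3. Fix the bound WGA in place with 4% formaldehyde plus 0.1% glutaraldehyde for 10 minutes before AcX. This also relies on amines, so the gain may be modest, and it adds some autofluorescence.

4. If restaining fails, digestion is probably releasing the glycoproteins themselves, which is plausible for mucins. Replace proteinase K with SDS and heat denaturation, using a protocol designed for it, and stain afterwards. Simply shortening digestion may help, but risks tearing and uneven expansion.

WGA retention varies between labs, so for the next run, put neighboring sections through your current method, the streptavidin version and staining after digestion. Image the direct label in PBS before and after digestion at identical settings, then compare all three once expanded, with aquaporin-5 as your reference.

If you only need tissue outlines, a fluorescent NHS ester gives a useful general protein counterstain, or an antibody such as E-cadherin will mark epithelial borders.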